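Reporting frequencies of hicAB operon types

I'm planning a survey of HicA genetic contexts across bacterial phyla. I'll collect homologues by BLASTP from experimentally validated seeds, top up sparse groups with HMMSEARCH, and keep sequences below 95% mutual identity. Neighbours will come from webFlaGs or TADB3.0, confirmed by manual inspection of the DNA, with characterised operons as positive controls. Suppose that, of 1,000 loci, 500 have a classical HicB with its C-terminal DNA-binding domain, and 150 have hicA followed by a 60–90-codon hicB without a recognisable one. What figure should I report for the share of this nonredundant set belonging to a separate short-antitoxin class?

The survey detects HicA sequence similarity and then records the length and recognisable domains of the neighbouring reading frame. A short hicB could therefore be a complete small antitoxin, a broken classical gene, or a gene whose DNA-binding domain has diverged beyond recognition.

Breakage deserves consideration because the search selects on HicA and does not require an intact partner. If no short class existed, however, the 150 loci would have to be remnants or sequencing errors, making up 23% of the 650 classical and short loci combined. A rough expectation for such defects is a few percent, and only some would truncate the protein within the 60–90-codon window. Damage to an antitoxin beside an active toxin also tends to be selected against. Remnants would usually show scattered endpoints, close relatives of full length, and the missing domain still encoded beyond a stop or frameshift, which the planned DNA inspection can reveal by translating the downstream sequence in all three frames. A real class would instead show similar endpoints conserved across divergent relatives, with no such remainder. A few broken genes are plausible, but even 15 would move the share only from 15% to 13.5%.

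An unrecognised DNA-binding domain is also an unlikely general explanation. The toxin-binding fold of HicB itself takes up most or all of 60–90 residues, leaving little room for a further domain of roughly 40–60. The short length thus supports the absence independently of the domain search.

The figure to report is 15%, or 150 of 1,000 loci, for the short-HicB class, alongside 50% for the classical type. It describes this nonredundant, deliberately topped-up set, and the class is defined by gene architecture, with antitoxin function inferred from homology and position.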